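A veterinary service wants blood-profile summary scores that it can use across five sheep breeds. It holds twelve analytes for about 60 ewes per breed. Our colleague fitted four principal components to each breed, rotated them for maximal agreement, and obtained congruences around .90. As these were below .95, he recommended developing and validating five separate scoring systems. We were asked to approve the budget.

We should hold the budget until we know which components the breeds share. Breed-by-breed PCAs each fit their own noise, so even optimally rotated estimates of one identical component often fall short of .95. His result is a weak reason to build five systems.

He should impose common loadings and assess the penalty. With analytes standardized within breed, the model is Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with s breed-specific columns in Bᵢ and 4−s common columns in C. Starting from pooled loadings and breed residuals, he should alternate two updates until convergence. Scores are √nᵢ·UVᵀ, where nᵢ counts ewes and UDVᵀ is the SVD of Xᵢ[C, Bᵢ]. Loadings come from regressing stacked data on common scores, and each breed's data on specific scores.

Using explained variance R(s) for s = 0–4, he should maximize [R(s)−R(s−1)]/[R(s+1)−R(s)] and check the endpoints visually.

Components that can be held common cheaply are candidates for cross-breed scores, leaving only the remainder for separate development. Evidence for so few groups is lacking, so he should compare neighboring solutions and validate on new ewes.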